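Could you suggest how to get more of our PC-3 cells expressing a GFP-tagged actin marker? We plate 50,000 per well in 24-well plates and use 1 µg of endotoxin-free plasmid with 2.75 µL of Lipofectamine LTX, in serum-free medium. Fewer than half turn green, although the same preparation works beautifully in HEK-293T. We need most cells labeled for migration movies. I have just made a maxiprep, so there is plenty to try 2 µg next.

Try much less plasmid first. PC-3 cells can take up far more DNA than HEK-293T cells and still express less, so delivery is unlikely to be your limit. Surplus DNA probably activates sensors such as cGAS and IFI16, whose downstream defenses suppress expression. Dropping to 0.1 µg could bring you to around two thirds positive.

1. Seed as usual, with triplicates for each harvest at 1, 0.5, 0.25, 0.1 and 0.05 µg. Include lipid-only wells, and dilute your stock so that the small amounts can be pipetted accurately.
2. Use 2.75 µL of LTX at every dose. This is the part to get right. At 0.1 µg you will have 27.5 µL per µg, and you should not reduce it to restore the familiar ratio.
3. Let total DNA fall. Filling up with empty vector has not been tested, but it puts back the foreign DNA you are trying to remove.
4. Read percent positive, brightness and viable count at 24 and 48 hours. Take the lowest dose on the plateau for percent positive, and confirm that those cells are bright enough to film.
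5. At that dose, compare your serum-free procedure with leaving serum on the cells. Expect a modest gain at most.
6. To see whether the cells are reacting to DNA, measure IFNL1 by RT-qPCR, or secreted interferon lambda by ELISA, across the doses and the lipid-only control. Avoid downstream antiviral genes as the readout, because most remain induced even with little plasmid.
7. If you still need more labeled cells, try electroporation, which can reach the large majority with less immune induction.

Support for the low dose comes from just one line, reagent and reporter, so run the whole series with your marker. Even a clear improvement will not prove the immune explanation, since more lipid per unit of DNA may simply make better complexes.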